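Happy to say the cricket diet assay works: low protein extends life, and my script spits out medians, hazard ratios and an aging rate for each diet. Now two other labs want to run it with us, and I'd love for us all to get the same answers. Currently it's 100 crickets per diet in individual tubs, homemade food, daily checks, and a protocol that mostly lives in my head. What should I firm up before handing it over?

Firm up the food first, because homemade diets are where I'd most expect labs to diverge. Specify ingredients by weight, supplier and lot, along with drying temperature, particle size and what replaces the protein. Ideally, make one batch per diet, have its protein content measured, and ship coded portions to store at −20 °C. Letting each lab make its own is better as a later test of whether the recipe travels.

Next, standardize the animals and housing. Send everyone eggs from one colony and rear them on a common diet at a set density. Define the starting point, such as within 24 hours of the final molt, and randomize to diets within sex, keeping mating status the same. Write down your current temperature, humidity, light cycle, tub size, shelter, water supply and feeding schedule. Put a logger among the tubs and mix diets across shelves, since a degree or two can shift lifespan noticeably.

Keep the daily checks, including weekends, and agree on what counts as dead, such as no response to a gentle prod. Censor escapes and handling accidents on the day they happen. Use one spreadsheet template with a row per cricket and actual dates, and share a fixed version of your script with a test dataset and its expected output.

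Agree beforehand what the same answer means. I'd make the diet hazard ratio the primary result, stratify by lab and sex, and test whether the effect differs between labs. Expect medians to vary even when the effect holds. With 100 per diet, you have about 80% power for a hazard ratio of 0.67, but aging rates will be noisy, so keep those secondary and report them alongside baseline mortality, with confidence intervals. Those two estimates trade off, so cohorts with matching hazard ratios may still disagree on aging rate, even with tight intervals. Two independent cohorts per lab will help separate lab differences from ordinary run variation. Fit each separately, and say that low protein slows aging only if that effect recurs with similar direction and size.

Before sending anything, have a colleague follow your written protocol without help, and film the fiddly steps. Then have each lab do a two-week practice with about 20 crickets per diet to catch watering and handling problems.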